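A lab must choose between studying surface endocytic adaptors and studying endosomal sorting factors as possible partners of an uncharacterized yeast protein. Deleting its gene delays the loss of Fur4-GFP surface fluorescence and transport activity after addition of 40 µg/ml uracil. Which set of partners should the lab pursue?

Separate internalization from return first, by repeating the time course with cycloheximide as the trigger.

1. Why is uracil insufficient? It permits recycling, which can mimic slow internalization. Cycloheximide blocks detectable Fur4 recycling.

2. How is that narrowly tested block verified? Shut off Fur4 expression in vps37Δ, starve of carbon, and restore glucose with or without 0.1 mg/ml cycloheximide. Only untreated cells should recover uptake.

3. What decides the project? Compare mutant and wild-type slopes of log percent initial uptake against time in cycloheximide. Slower loss favors adaptors. Equal slopes favor sorting factors, without excluding a subtle internalization defect.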